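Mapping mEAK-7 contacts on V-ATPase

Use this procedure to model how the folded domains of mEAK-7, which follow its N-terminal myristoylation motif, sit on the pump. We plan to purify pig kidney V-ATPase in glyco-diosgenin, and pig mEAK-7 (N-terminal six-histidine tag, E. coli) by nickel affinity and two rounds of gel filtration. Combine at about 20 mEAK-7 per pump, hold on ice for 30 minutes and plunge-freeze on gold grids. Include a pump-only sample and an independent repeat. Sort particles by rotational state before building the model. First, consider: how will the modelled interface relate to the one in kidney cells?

Single-particle cryo-EM averages many images, so a partner gives well-resolved density only where it binds in the same position and orientation on many pumps. That position is set by the complementary shapes and chemistry of the folded surfaces. Both proteins here have the pig sequence, and glyco-diosgenin is a mild detergent that covers the membrane region while leaving the cytoplasmic surfaces exposed.

Could tagged bacterial protein, added in excess, settle somewhere the native protein does not? The preparation would have to alter the binding surface or populate a second, well-defined site. The tag and the missing myristate both affect the extreme N terminus, outside the folded domains being modelled. In cells, myristate holds mEAK-7 at the membrane and raises its local concentration near the pump, so its absence should mainly reduce how often the protein binds. The twentyfold excess helps make up for that by filling the existing site. Incidental contacts in varied orientations average away, and gel filtration removes aggregated material beforehand. Nothing here gives a reason to expect a different docking arrangement.

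The modelled interface should therefore closely represent the one that the folded domains use in kidney cells. The fraction of pumps occupied will reflect the mixing conditions, and the membrane anchor lies outside the scope of the model.

After sorting by rotational state, compare each map with the matching pump-only map to locate the added density. Use focused classification to separate occupied from empty pumps, refine the occupied class, and fit the mEAK-7 domains, assigning side-chain contacts where the local resolution supports them. Leave the tag and any disordered N-terminal residues unbuilt. Process the repeat independently, then report the contacting subunits and residues together with the rotational state in which they meet.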